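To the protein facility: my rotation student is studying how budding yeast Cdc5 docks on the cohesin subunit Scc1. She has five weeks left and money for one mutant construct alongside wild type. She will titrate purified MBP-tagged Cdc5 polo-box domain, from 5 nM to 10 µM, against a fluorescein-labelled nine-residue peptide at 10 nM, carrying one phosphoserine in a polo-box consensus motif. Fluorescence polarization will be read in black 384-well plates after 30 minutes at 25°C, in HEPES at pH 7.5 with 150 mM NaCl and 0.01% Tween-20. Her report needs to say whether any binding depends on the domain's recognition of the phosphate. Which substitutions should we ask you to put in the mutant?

We want a mutant that loses its grip on the phosphate while retaining the rest of the peptide groove. Polo-box domains hold the phosphate with a conserved histidine and lysine, His538 and Lys540 in human Plk1, corresponding to His641 and Lys643 in Cdc5. The usual changes are to alanine and methionine. We could add W517F, but that tryptophan helps recognize the peptide around the serine preceding the phosphorylated residue, so changing it would blur our question.

First the protein has to fold and survive purification. MBP can keep a damaged domain soluble, but these substitutions alter exposed ligand contacts, and methionine preserves much of lysine's bulk, so we have little reason to expect misfolding. In the well, Tween and salt limit adsorption and nonspecific electrostatic binding. Thirty minutes should be ample for a short peptide to equilibrate, and binding to the large fusion should give a clear polarization change. Depletion by the 10 nM probe would matter for fitting a very tight affinity, but would not hide a large loss of binding.

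Could the peptide land somewhere else? Cdc5 has a separate surface that binds Dbf4 without phosphorylation, but a nine-residue consensus phosphopeptide gives us no reason to spend our only mutant there. Fluorescein could also contribute some sticking, which should persist in the mutant and so would not be mistaken for phosphate recognition.

Finally, weaker mutant binding tells us that those side chains matter, whereas her report makes a claim about the phosphate itself. We can close that gap cheaply by titrating wild type against phosphatase-treated and mock-treated portions of her existing peptide.

With that comparison included, we should order H641A/K643M, numbered by full-length Cdc5, in the same MBP construct as wild type. We can be highly confident that this is the right mutant for her question.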